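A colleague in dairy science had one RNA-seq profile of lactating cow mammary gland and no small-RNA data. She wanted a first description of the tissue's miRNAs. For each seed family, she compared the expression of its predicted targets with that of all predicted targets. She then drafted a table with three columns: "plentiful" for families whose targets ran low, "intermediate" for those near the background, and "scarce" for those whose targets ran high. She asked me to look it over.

Merge the "intermediate" and "scarce" columns under the heading "no detected repression". Within one profile, low targets suggest an abundant miRNA, but families with high targets are not detectably scarcer than those with ordinary targets. Many miRNAs in the middle column are probably already too rare to repress anything measurably, so being rarer still would change little. High target sets also tend to have long, GC-poor 3′UTRs, and may stand out because of the genes they contain.

The first column can stay as a list of candidates. Build it from expressed genes and conserved seed matches, using families with more than 50 expressed targets. Test for lowered log expression with one-sided Wilcoxon and Welch tests at p < 0.1. Take a similar number of families with the highest ratio of targets below to targets above the background median, and keep those supported by two of the three measures.

This reading comes from mouse and human tissues, where its accuracy is modest. To check it in cattle, assay miRNAs from each original column by RT-PCR and compare each outer column separately with the middle one.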